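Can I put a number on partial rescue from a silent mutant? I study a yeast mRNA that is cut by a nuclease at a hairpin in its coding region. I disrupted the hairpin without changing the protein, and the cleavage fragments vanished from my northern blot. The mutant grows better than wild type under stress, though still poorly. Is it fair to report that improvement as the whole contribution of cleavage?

Best answer: Build a second allele, deleting a few codons in frame at the hairpin tip, before you report anything. Your silent changes may have created a 3′ splice site. Given an upstream donor, even a cryptic one in coding sequence, the spliceosome can then route the message into decay. The blot looks clean while rescue comes out too small.

Read through your edit and its flanks for a new pyrimidine, adenine and guanine in that order, especially after a pyrimidine-rich stretch and a plausible branch point. Confirm that the deletion stops cleavage and leaves a working protein. Then run RT-PCR from upstream of the donor to beyond the edit and any native acceptors, ideally in a nuclear exosome mutant, and sequence unexpected bands.

If the deletion rescues better, mutate the donor both alone and in your silent allele. Added splicing is likely if the double mutant catches up with the deletion while the donor change alone does little. Quantify using the allele without new junctions. If both are clean and agree, use either.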